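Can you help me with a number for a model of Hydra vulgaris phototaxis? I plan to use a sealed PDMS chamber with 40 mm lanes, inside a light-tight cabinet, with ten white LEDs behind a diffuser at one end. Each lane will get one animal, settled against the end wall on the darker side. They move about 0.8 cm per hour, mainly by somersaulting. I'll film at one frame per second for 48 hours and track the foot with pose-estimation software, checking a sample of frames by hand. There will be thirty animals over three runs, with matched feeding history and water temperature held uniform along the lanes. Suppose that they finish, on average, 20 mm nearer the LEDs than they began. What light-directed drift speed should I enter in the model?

Don't enter a drift speed from that result, because it is just what zero light-directed drift would give. Dividing 20 mm by 48 hours yields about 0.42 mm per hour, but that number would reflect your starting position and lane length.

An animal placed against the dark wall can only finish where it began or nearer the LEDs. If it wanders at random for long enough, it is equally likely to be anywhere in the 40 mm lane, so its average final position is the midpoint, 20 mm nearer the light.

Your animals have enough time for that. At 8 mm per hour they cover about 380 mm, nearly ten lane lengths. Assuming randomly directed steps of roughly 5 mm, the diffusion coefficient is about 20 mm² per hour. The memory of the starting position then decays with a time constant of roughly eight hours, and very little remains at 48. Animals strongly attracted to light would accumulate in the bright half and average well over 20 mm.

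The result would not exclude weak attraction, though. Thirty animals spread evenly along the lanes give a standard error of about 2 mm, enough to hide a small bias. Zero is a reasonable baseline for the model, but it would not be a precisely measured value.

To get a usable number, start animals in the middle, or start equal numbers at each end, and run matched trials under uniform illumination. Then estimate drift from the signed foot displacements over short intervals while the animals are away from the walls, treating each animal as one replicate. You can apply the same analysis to the films from your present design, or fit a drift-and-diffusion model with reflecting ends. Enter that fitted drift, with its confidence interval, after subtracting any bias seen under uniform light.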